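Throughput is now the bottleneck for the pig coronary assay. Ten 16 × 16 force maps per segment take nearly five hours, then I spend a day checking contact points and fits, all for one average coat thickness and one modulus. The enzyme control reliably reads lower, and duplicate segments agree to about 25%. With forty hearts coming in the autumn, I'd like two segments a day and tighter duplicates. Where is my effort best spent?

Put it into fewer curves at more locations, then automate the fitting. Neighbouring points are largely redundant, and your 25% probably comes mostly from variation between sites or preparations.

Test that first by thinning existing maps to 4 × 4 and recalculating the segment averages. If they barely move, switch to 25 to 30 such maps spread over the segment in a fixed pattern, avoiding branches and cut edges. That is under an hour of curves at your present rate, perhaps two with repositioning. Keep the speed and force unchanged, since both affect the readings.

Next, script the contact point and fits, with fixed rejection rules for baseline tilt, noise and gross misfits, keeping curves that merely stiffen with depth. Validate against a few hand-checked segments, including enzyme controls, then inspect only flagged curves and a random 5%.

Have the script plot log thickness against log modulus too. Brush fits read bare patches as short and stiff, so uneven coverage could be separating your duplicates. If two clusters appear and enzyme shifts curves into the short, stiff one, report covered fraction separately and average only covered sites.

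Before autumn, try duplicates from three or four hearts. If site variation dominates, tripling the sites could bring 25% down to about 15%. If it doesn't improve, standardise anatomical position, time since death and mounting stretch, and use one probe for both duplicates. Your old data can warn you of this: if duplicates differ much more than the scatter between their maps predicts, work on the preparation first.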